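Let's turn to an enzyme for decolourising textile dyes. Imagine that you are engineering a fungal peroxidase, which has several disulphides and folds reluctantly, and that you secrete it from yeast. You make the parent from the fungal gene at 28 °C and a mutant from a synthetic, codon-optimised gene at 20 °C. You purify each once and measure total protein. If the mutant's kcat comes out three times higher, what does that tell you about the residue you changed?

An apparent kcat belongs to a preparation, because you divide the maximum rate by all the protein present, working or otherwise. For bovine enterokinase light chain secreted in E. coli, the same protein can give severalfold different values with different codons or expression temperatures, even after an active-site resin. Folding may be responsible, though ordinary batch variation might be too.

For your peroxidase in yeast, that is a risk of unknown size and direction. You can test it by making the parent at least twice each way and assaying those preparations on one plate.

To ask about the residue, put the mutation into the parent's own gene. Use the same host, temperature, induction and purification, and prepare each protein independently at least twice. Compare kcat/Km too, since fitting errors can push kcat and Km together, and titrate active sites if you have a way. Then repeat the pair at another temperature, because even a matched ranking might flip.

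Credit the residue only when its advantage exceeds the scatter between preparations under both conditions.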